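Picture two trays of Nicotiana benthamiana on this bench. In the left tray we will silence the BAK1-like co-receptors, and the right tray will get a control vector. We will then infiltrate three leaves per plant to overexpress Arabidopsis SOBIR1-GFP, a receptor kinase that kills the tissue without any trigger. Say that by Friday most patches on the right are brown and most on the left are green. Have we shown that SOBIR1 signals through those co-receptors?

We haven't yet, because in this plant that silencing also leaves you with less of the overexpressed SOBIR1. We have changed two things at once.

So sample at roughly 40 hours, immunoprecipitate the receptor from equal amounts of total protein, and blot it. If it is down, fetch a tray of unsilenced plants. Co-express SOBIR1 with kinase-dead BAK1 D416N, which interferes with the working co-receptors. Give other patches wild-type BAK1 or a neutral construct.

After two days, recover the receptor and divide its phosphoprotein stain signal by its total protein stain signal, calling the value without added BAK1 100%. Look at abundance again, too. Score the patches a day later. With similar receptor levels, less phosphorylation and less death than with wild-type BAK1 support a signalling role.

There's a question at the back. "What makes the protein drop, and would that change what we do?"

Perhaps SOBIR1 is less stable without its partners, or perhaps such stunted plants are bad at expressing transgenes. Neither is established, and the procedure is the same for both. We blot before we interpret Friday's leaves.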